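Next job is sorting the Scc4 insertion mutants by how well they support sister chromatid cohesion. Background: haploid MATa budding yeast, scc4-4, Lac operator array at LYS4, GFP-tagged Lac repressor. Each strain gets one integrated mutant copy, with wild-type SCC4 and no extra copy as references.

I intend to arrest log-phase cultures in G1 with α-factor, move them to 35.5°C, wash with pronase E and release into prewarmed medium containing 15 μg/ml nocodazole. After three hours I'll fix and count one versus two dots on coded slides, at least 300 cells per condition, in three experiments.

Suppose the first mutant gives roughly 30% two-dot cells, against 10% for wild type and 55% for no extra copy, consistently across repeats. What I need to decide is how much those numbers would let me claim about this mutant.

A single dot can mean either cohered sisters or a locus that never replicated, so it is worth asking whether poor release could distort your ranking. That would lower the two-dot count, so it cannot readily explain the mutant's excess over wild type. It could make a fully defective mutant look intermediate, but nearly half of its cells would have to remain unreplicated to turn 55% into 30%. That is unlikely after pronase treatment and three hours in warm medium. Cohesin loading is not needed for bulk replication, and the strain with no extra copy evidently replicates well enough to reach 55%. Such a large stalled population would also be conspicuous as unbudded or small-budded cells on your slides.

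Cells carrying an extra copy of the marked chromosome could show two dots regardless of cohesion, but they would have to make up roughly a fifth of the culture in every repeat. That is also unlikely for cultures kept at permissive temperature, and a look at the G1-arrested cells would reveal it.

You can claim that this mutant partially supports sister chromatid cohesion at LYS4 at 35.5°C in the scc4-4 background. It is clearly worse than wild type and clearly better than no extra copy, removing about 25 of the 45 percentage points of excess separation. I would classify it as intermediate. That fraction is not a measure of its biochemical activity, and the counts do not say whether the defect lies in protein stability, Scc2 binding or loading itself.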